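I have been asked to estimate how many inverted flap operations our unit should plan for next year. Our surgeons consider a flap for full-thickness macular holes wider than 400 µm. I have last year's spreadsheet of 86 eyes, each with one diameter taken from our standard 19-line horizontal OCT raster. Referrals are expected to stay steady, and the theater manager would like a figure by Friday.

The obvious approach is to count the rows above 400 µm, but that would undercount large holes. A hole's size is its waist along its widest meridian, and about three times in four that meridian is not horizontal. Rasters like ours therefore read roughly 50 µm low.

I will count the holes already above 400 µm as my lower estimate. Then I will add those reading about 360 to 400 µm, which more likely belong above the line, to get a probable count. Any hole shown to be round stays where it is. Individual errors vary by more than the average shortfall, so I will keep the raw values beside the probable groups.

The allowance rests on limited evidence. If some eyes also had centered radial scans, I will use those readings unadjusted and average radial minus horizontal to check it.

Friday's report will give both counts. If the surgeons' rule specifies raw horizontal readings, the lower count governs bookings, since radial sizing has not been shown to predict outcomes better.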